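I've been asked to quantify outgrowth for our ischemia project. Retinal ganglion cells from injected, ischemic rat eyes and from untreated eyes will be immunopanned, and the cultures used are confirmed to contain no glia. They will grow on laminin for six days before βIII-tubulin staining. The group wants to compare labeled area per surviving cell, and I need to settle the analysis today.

Ischemia plus injection makes me think of explants, where that treatment brings out extra glia, some of them tubulin-positive. There I would add GFAP and count only the fibers that lack it, since area could credit glia as axons.

These cultures have no glia, though, so everything labeled is neuronal and another antibody would have nothing to exclude. Cell bodies and dendrites contribute to the signal, so I'll call it neuronal area. I'll stain for tubulin as proposed, apply one threshold to the coded images, and report area per surviving cell.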